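A pharmacologist would naturally assume that two cancer cultures with matching three-day responses to carboplatin are equally sensitive. Yet longer exposure can reveal a large difference, probably because the drug kills slowly and early measurements count doomed cells as survivors. Any comparison can end in a tie if it stops before the deciding event.

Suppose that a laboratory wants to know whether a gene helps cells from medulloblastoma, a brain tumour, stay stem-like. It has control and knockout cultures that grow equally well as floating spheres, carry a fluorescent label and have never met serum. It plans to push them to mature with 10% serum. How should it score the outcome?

This contest also needs a finishing time, although the late event may be recovery instead of death. In another brain tumour, H3K27M glioma, controls and knockouts both flatten in serum, and controls can regrow spheres weeks later. Stopping early makes an important gene look dispensable.

Whether medulloblastoma does this needs checking with a control pilot, photographed weekly. Seed a million cells per T25 flask, persist through any die-off, and allow at least four to five weeks before counting floating spheres. If controls yield none after a few months, choose another test. Analyse floating and attached cells separately, because attached controls may switch the gene off and pass for knockouts.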